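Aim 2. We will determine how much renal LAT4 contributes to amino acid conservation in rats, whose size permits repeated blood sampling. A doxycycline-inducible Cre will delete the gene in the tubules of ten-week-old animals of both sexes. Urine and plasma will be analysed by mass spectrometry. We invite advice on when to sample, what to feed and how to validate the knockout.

Reviewer's comment: This aim uses an inactivating treatment to stand for complete absence. Such treatments commonly leave a working fraction, whose effects then get credited to something else. Irradiated soil is an example: resistant bacteria can survive, regrow on wetting and be counted as the strain the experimenter added.

Here, excising the gene leaves existing transporter in cells that are seldom replaced. If it keeps reabsorbing amino acids, urinary losses will be small, and other carriers will get the credit for LAT4's work.

In mice, LAT4 protein persists for weeks after its message falls. Roughly 70% remains in cortex at two weeks, and roughly 10% at five weeks with a booster. I suspect a similar lag in rats, but that needs a pilot. Please immunoblot cortical and medullary membranes separately at two, four and five weeks, seeking about 90% cortical depletion. Provisionally, induce on days 0–10, boost on days 28–30 and collect at five weeks, with a later slot reserved. Ordinary feed may expose little of the defect, so include isocaloric normal and high-protein diets for the final week, starting from the mouse recipes of 18% and 40% casein. Repeat the cortical blot in the experimental rats.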